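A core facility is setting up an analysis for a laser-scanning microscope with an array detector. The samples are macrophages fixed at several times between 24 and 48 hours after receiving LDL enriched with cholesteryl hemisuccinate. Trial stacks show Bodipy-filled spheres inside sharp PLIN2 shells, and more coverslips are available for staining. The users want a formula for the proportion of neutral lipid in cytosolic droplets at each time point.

Start with what produces each signal. Bodipy enters neutral lipid wherever it lies, so its volume includes both droplets and loaded endolysosomes.

PLIN2 produces a shell whenever it sits within the optical blur of a deposit's edge. After hemisuccinate loading, this can happen around endolysosomal lipid, whether the protein is on that organelle or on unresolved neighbors. Shelled volume can thus include both compartments, and a sharper image of PLIN2 does not identify the enclosing membrane.

An endolysosome, however, has a limiting membrane carrying LAMP-2. A line across it in one slice meets LAMP-2, then Bodipy, then LAMP-2 again. So co-stain LAMP-2 and profile every shelled sphere, with a threshold that leaves droplets in acetylated LDL controls negative. Flanking peaks override PLIN2.

It follows that, for each cell:

Droplet fraction = (Bodipy volume with PLIN2 and no LAMP-2 ring) / (total Bodipy volume).

Give double-positive and unresolved volumes separately over the same denominator.

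The premise has narrow support, and other labs' results are mixed, so it may fail in these samples. Check it by electron microscopy, where endolysosomes have a bilayer and droplets a monolayer.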